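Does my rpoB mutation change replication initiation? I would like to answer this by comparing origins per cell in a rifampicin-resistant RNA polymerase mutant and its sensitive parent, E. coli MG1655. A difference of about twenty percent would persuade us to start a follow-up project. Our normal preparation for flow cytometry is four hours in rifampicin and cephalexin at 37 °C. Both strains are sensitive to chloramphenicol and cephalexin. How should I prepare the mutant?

Most people would give the mutant chloramphenicol and leave the parent on rifampicin. That alone could produce your twenty percent. MG1655 can read about a quarter higher in chloramphenicol, and neat peaks tell you only that the forks finished. Whether chloramphenicol allows extra initiations or rifampicin loses young rounds, you need the same treatment on both sides, and resistance rules out rifampicin.

Give both strains chloramphenicol at 200 µg/ml plus cephalexin at 36 µg/ml for at least four hours at 37 °C. Completion is slower in chloramphenicol, so confirm that the peaks are discrete and the qPCR origin-to-terminus ratio is approaching one.

Different groups get different answers on the drug effect, so also take half of each of two or three parent cultures through rifampicin at 300 µg/ml with the same cephalexin. Comparing those means will tell you whether your new counts can sit beside your lab's usual ones. Don't use the ratio to correct the mutant, which may respond differently.

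Base the follow-up on mutant versus parent in chloramphenicol, and report both as chromosomes per cell after chloramphenicol runout.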